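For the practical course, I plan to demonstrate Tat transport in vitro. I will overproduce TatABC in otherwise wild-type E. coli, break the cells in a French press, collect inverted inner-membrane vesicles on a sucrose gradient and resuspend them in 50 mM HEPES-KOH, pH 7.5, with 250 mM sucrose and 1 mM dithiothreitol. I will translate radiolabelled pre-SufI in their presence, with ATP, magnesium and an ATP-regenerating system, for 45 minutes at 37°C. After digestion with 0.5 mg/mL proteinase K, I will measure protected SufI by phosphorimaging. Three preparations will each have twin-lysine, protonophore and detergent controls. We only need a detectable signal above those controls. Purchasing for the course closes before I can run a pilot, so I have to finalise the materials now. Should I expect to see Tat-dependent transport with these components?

Tat runs on the proton motive force, so the main question is whether your mixture will energise the vesicles. You have no respiratory substrate such as NADH, but your strain has an intact ATP synthase. In inverted vesicles its catalytic head faces the medium, where it can hydrolyse ATP and pump protons into the lumen. With magnesium and a regenerating system, that should sustain a gradient during the incubation. The missing NADH would matter in an ATP synthase deletion strain, which yours is not.

I also considered whether the head might be lost during preparation. Stripping it normally takes washes at very low ionic strength, usually with EDTA, and resuspension in 50 mM HEPES-KOH with sucrose is much gentler than that. I would expect enough coupled enzyme to remain.

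The next possible limit is transport capacity. Vesicles with native amounts of Tat tend to give very little signal, but overproducing TatABC addresses that. SufI is a suitable substrate because it is a natural Tat cargo and folds without needing a cofactor inserted. It does not depend on disulphide formation either, so the dithiothreitol is no obstacle. Translating it alongside the vesicles lets freshly folded precursor meet the translocase while the membranes are energised. Only a modest fraction may get inside, but radiolabelling should make that visible.

That leaves the risk of mistaking something else for transport, since folded or aggregated SufI might survive digestion outside the vesicles. Your proteinase K concentration is substantial, and the detergent control will show material that resists it without an intact membrane. The twin-lysine precursor tests dependence on the Tat signal, and the protonophore tests dependence on the gradient. A protected band that drops in all three controls would be convincing, and three preparations give you some cover against one leaky batch.

Yes, I would expect detectable Tat-dependent transport. I am reasonably confident of that, though less sure how strong the band will be, and your demonstration does not need high efficiency. Go ahead and order the materials as listed.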